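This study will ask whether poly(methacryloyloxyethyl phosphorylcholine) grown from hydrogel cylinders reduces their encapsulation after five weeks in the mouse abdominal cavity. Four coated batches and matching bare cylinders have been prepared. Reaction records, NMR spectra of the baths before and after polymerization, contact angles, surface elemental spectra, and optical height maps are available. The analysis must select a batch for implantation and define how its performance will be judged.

Selection will rest on roughness and chain length. Ranking batches by wettability would favour overgrown, micrometre-thick brushes, which can wet perfectly while roughening the gel and making fibrosis worse than it is without a coating.

RMS roughness will be calculated from height maps acquired and processed identically. An eligible batch must be no rougher than its bare counterpart, with a target near 1.5 µm. Conversion will be obtained from vinyl signal loss relative to an internal standard, and chain length will be estimated as conversion × [monomer]/[free initiator]. The eligible batch closest to ten repeat units will be chosen, provided that surface phosphorus confirms grafting. An unchanged contact angle will not count against it, whereas complete wetting will be flagged as possible overgrowth. If no batch qualifies, synthesis will be repeated with more sacrificial initiator.

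Performance will be judged by capsule frequency, capsule thickness, and collagen per area relative to bare cylinders. Because thickness and roughness tend to change together, neither will be claimed as the sole cause, and conclusions will be restricted to the strain, site, and duration tested.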